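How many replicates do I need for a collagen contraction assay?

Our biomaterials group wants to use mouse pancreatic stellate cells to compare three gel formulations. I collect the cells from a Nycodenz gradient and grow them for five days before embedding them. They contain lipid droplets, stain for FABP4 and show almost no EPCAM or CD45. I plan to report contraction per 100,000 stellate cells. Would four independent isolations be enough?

Best answer: Check your denominator before choosing a replicate number. Roughly a third of such a preparation can be mesothelium from the pancreatic surface, even with those staining results. Evidence for that fraction is thin, so measure each batch on embedding day. Co-stain for GPM6A (mesothelium) and SCA1 (stellate-type fibroblasts), scoring both against all nuclei. Confirm by qPCR for mesothelial Msln and Upk1b against fibroblast Dpt. If mesothelium is appreciable, sort retinoid-positive, F4/80-negative, SCA1-positive cells and retest. More isolations alone would simply repeat the miscount.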